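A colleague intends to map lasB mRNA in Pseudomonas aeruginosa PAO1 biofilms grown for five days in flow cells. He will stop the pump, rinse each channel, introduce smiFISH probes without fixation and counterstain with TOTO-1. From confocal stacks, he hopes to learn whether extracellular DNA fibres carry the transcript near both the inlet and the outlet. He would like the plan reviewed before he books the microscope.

These images record where probes manage to bind, so a dark fibre need not lack the transcript. In mature, unfixed static PAO1 biofilms, lasB probes fail to label intact fibres but do label them after partial DNase I digestion, gaining up to about fivefold in intensity. His plan therefore risks blank fibres at both ends of the channel.

Whether the gain and the survival of the fibres extend to biofilms grown under flow is unsettled, but the same treatment is the place to start. He should fill the channels with 0.05–0.1 mg/mL DNase I, hold them at 37°C for 30 minutes with the pump off, and rinse gently before hybridising.

One channel should remain undigested, so that he can check both the change in signal and how much of the TOTO-1 network survives. Another should be digested and given sense-strand probes. If these label fibres about as strongly as antisense probes at identical settings, he should not call the signal mRNA.

I recommend booking the microscope with the digestion and both controls added.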